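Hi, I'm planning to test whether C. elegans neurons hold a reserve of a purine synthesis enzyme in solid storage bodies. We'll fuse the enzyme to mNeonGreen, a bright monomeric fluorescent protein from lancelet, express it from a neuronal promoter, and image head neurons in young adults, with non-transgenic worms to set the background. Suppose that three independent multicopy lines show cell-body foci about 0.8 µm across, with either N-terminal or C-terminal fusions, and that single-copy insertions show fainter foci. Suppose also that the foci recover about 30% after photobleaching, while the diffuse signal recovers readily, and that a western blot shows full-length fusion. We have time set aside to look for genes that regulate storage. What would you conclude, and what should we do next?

Foci that recover poorly would fit solid storage bodies, but I want to see what these observations actually exclude. Three lines make a peculiarity of one array unlikely. Single-copy foci argue against extreme overexpression being the whole cause, although a neuronal promoter may still exceed the native level. Fusions at both ends argue against one blocked terminus. Non-transgenic worms deal with autofluorescence.

Yet every construct contains mNeonGreen, and nothing here shows what that protein does alone in these neurons. Being monomeric in solution does not guarantee that it stays diffuse in a long-lived cell. Fluorescent proteins can aggregate, or resist digestion and collect in endosomes and lysosomes, which can be about this size. Acidity would dim mNeonGreen, but need not extinguish it in every such compartment. I don't know that this happens here, but it would predict foci with either orientation and fainter foci at lower expression.

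Does the photobleaching rule it out? No, because protein enclosed by a membrane also exchanges poorly, and the 30% recovery could come from surrounding cytoplasm within the bleached spot. Does the western? It shows that intact fusion exists, but the foci could hold a small cleaved fraction, or intact protein awaiting disposal. Neither result shows that the enzyme ever returns to use, which is what a reserve requires.

I am confident only that the fusion forms slowly exchanging foci. A screen now would carry a substantial risk of finding genes for handling a foreign protein.

I would hold the screen and express mNeonGreen alone from the same promoter, comparing neurons of matched age and brightness. Similar foci would undermine the storage reading, but diffuse signal would still leave an artefact of the fusion possible. So I would also immunostain the enzyme at its native level, using a small epitope knocked into its own gene, with the fusion strain as a check that staining can reveal foci. Only if the bodies appear without the fluorescent protein would I spend the time looking for their regulators.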